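It is tempting to read weak inhibition of the antibiotic-degrading enzyme KPC-2 as the mark of a poor drug. In the customary phosphate buffer, however, inhibitors appear less potent than they are, because phosphate itself competes for the enzyme, probably at its substrate pocket.

Likewise, a protein that unfolds at body temperature may seem inherently fragile, when the detergent keeping it soluble has probably lowered its melting point. Both measurements are shifted by an ingredient regarded as scenery.

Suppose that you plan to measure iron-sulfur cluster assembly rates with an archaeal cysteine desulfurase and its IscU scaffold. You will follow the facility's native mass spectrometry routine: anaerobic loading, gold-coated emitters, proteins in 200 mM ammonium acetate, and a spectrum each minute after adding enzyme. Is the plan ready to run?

This routine also leaves a plentiful component untested, and abundance magnifies minor interactions. Acetate stands where the phosphate and detergent stood, so you might mistake a hindered enzyme for a naturally slow one.

Ammonium acetate inhibits assembly by bacterial IscS and IscU, by an uncertain mechanism. Formate serves better, though it falls short of Tris/NaCl. Archaeal proteins may differ, so test them first.

1. Prepare them in 200 mM ammonium formate, in 200 mM ammonium acetate, and in 50 mM Tris, 150 mM NaCl, all deoxygenated and at pH 8.0.
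2. Compare initial assembly rates at 456 nm.
3. Spray from the better volatile buffer, check against its optical curve, and report any shortfall relative to Tris.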